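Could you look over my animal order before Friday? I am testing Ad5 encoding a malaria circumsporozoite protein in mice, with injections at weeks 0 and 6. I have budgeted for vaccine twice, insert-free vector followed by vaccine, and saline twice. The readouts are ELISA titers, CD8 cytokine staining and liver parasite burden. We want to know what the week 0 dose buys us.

Order a fourth group that receives saline at week 0 and vaccine at week 6, and make it your main comparator. Insert-free Ad5 induces vector immunity that usually blunts or eliminates later antibody and CD8 responses to the insert, so your present design will probably flatter the prime.

Keep the vaccine dose, route and dates identical, and check anti-Ad5 antibodies just before week 6.

On the log scale, subtract the saline-first mean from the two-dose mean. That is what the prime buys. Then split it into the vector's effect (vector-first minus saline-first) and the antigen's contribution (two-dose minus vector-first).

Give the vector's effect its own confidence interval for titers, CD8 cells and liver burden. Use the saline-only mice as your infection baseline, and do not call groups equivalent because both have undetectable parasites.

Test in both directions, since prior Ad5 sometimes raises antibodies to fiber-displayed epitopes or, inexplicably, Friend virus antigens. Laboratories disagree even on similar schedules, so verify that suppression occurs with your construct.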